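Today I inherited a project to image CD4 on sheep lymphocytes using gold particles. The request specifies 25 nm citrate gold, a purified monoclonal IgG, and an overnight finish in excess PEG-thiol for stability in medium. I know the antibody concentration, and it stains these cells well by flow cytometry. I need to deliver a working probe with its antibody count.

Most people would mix antibody with gold first, stay below saturation, and trust PEG to cover what is left. Yet after a night in excess thiol and a wash, there may be no measurable antibody. Displacement is the likely cause, though unproven. A sulfur-terminated linker should preserve about half my input, so my first step matters most.

1. I will combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, and leave them overnight at 4 °C.
2. I will give the product two hours with bare gold at 4 °C, starting near 10 IgGs per particle and titrating to avoid aggregation.
3. Excess 5 kDa methoxy-PEG-thiol goes in next, overnight at 4 °C, followed by centrifugal washes. Assaying supernatants from before and after this addition will locate any losses.
4. Unmodified IgG gets identical handling. Some labs do retain adsorbed antibody, so I need to see what mine does.
5. I will find the washed particle molarity by dividing absorbance at 450 nm, in a 1 cm cell, by 1.1 × 10⁹ M⁻¹ cm⁻¹.
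6. After stripping with DTT and heating with SDS for 15 minutes at 95 °C, I will spin out the gold and run the supernatant on SDS-PAGE with a fluorescent stain. Five IgGs per particle would supply about 1.2 µg from 10¹² particles. PEG shifts bands, so I need both PEGylated and unmodified standards.
7. My count is (protein mass / protein molar mass) / moles of particles, measured afresh for each batch. An empty lane gives only an upper bound, set by the faintest visible standard.
8. Last, I will test binding on the lymphocytes beside PEG-only gold, since capturing soluble CD4 could overstate how well the probe works.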